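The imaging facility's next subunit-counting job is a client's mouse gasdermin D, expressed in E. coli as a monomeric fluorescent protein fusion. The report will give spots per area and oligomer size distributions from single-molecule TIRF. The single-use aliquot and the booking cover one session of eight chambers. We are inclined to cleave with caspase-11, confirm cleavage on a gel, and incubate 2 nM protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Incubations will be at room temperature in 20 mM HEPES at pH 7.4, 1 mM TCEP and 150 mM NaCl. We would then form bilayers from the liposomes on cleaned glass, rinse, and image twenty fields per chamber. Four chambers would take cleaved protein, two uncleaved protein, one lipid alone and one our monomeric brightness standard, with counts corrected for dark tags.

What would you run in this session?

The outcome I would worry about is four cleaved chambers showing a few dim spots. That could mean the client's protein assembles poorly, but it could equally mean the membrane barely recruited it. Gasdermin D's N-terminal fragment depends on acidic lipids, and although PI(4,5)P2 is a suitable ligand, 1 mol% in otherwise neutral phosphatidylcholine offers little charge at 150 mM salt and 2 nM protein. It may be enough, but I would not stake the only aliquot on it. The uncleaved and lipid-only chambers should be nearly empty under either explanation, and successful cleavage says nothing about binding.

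What else do all four chambers share that could suppress binding? They all contain TCEP, which would ordinarily seem protective. Its risk is suggested by limited experimental data and cannot be reasoned out: at 2 nM gasdermin D, 1 mM TCEP can markedly lower the number of bound spots, as can DTT or 2-mercaptoethanol. Results differ between laboratories, so this preparation needs its own comparison.

I would make the main incubations in HEPES and NaCl without reductant, calculating carryover from the protein and caspase stocks and exchanging buffer if it is appreciable. Give cleaved protein two chambers on the planned lipid without TCEP, two with it, and one without TCEP on a more acidic membrane to cover weak recruitment. The other three take reductant-free uncleaved protein, lipid alone and the brightness standard. Compare spots per area before fitting sizes, because protein that fails to insert may simply rinse away. Report each condition separately, with the reductant-free pair as the main result.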